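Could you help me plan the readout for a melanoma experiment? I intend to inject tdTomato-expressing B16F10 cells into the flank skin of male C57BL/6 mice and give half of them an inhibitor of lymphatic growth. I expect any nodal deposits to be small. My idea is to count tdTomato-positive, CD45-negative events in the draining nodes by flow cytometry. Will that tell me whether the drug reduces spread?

First find out whether host cells in your nodes carry the reporter. With EO771 mammary tumours in female C57BL/6 mice, tdTomato builds up on follicular dendritic cell (FDC) networks, whether the tumours spread readily or poorly. FDCs lack CD45, so your gate cannot be relied on to reject them, and their signal could obscure a drug effect. This is not established for your melanoma, so include a check.

1. Add mice bearing unlabelled B16F10 tumours. Collect all nodes at matched primary size, and record days since injection, because treatment may change growth.
2. Fix several nodes per group and cryosection at least three levels of each to lower the chance of missing small deposits.
3. Stain with CD21/35 for FDCs, IgD for follicles and DAPI. Process and image labelled and unlabelled samples identically.
4. Confirm that the networks are visible and that a piece of labelled tumour remains fluorescent after the same processing. Otherwise, a dark follicle tells you nothing.
5. Compare red signal on the networks with the unlabelled control. Excess signal that follows the networks shows transferred reporter, without revealing how it got there, and must be excluded. If the networks match the control, you can omit FDC exclusion under these conditions.
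6. In either case, inspect the sinus macrophages and exclude reporter inside them, adding a macrophage marker if needed.
7. Count intact, nucleated cells that are filled with reporter and lack CD21/35, in the subcapsular sinus and deeper.

This way of scoring is advised on biological grounds and has not been tested head to head with flow cytometry. If your networks carry reporter, judge the drug by the section counts, and use the flow gate only after you have validated it against them.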